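Inside a mouse's brain ventricles lies a small tuft called the choroid plexus. A few of its cells respond to Ucp1-CreERT2, a genetic tool meant to delete genes only in brown fat. Tests on the obvious organs make the tool look exclusive, because they never sample that tuft.

Immunologists meet something similar with CD4, a surface protein that mouse B cells lack. In rat spleen, most B cells of the marginal zone carry it, so a staining panel borrowed from mice counts them as T cells. In both cases, a label is exclusive only as far as anyone has looked.

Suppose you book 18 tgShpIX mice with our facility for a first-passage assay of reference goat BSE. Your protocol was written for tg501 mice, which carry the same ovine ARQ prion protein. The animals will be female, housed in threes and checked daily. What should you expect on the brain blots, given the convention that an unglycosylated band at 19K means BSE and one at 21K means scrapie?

You are carrying an identifying sign into a new host, where things it once excluded may display it. The 21K band is your CD4, and tgShpIX is your rat. Read conventionally, it would make you report scrapie in a sound reference.

The analogy cannot supply the frequency, which is particular to each line. Goat BSE gives uniform 19K in tg501, yet very roughly one positive tgShpIX brain in six shows 21K, though the evidence is thin. Higher expression or genetic background may be responsible. If all your mice become positive, about three such brains would be unremarkable, and would not establish contamination.

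Please blot each brain separately and report counts of 19K, 21K and mixed patterns. To confirm identity, book ovine VRQ and bovine PrP mice for the same homogenate. Expect BSE to transmit less efficiently in VRQ mice than in both other lines.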